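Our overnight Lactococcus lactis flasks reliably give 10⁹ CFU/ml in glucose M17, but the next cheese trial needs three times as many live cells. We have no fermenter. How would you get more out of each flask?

I'd control the acid and supply more sugar, because lactic acid usually stops L. lactis before M17's other nutrients run out. Raise the glucose from the usual 0.5% to 1.5 to 2%, inoculate at 1% in the morning and grow at 30°C with just enough stirring to mix. Once the culture turns cloudy, check a sample every 30 minutes and bring the pH back to about 6.5 with sterile 2 to 5 M NaOH, added dropwise while swirling. Extra glucose alone will only leave the cells in stronger acid.

If it has to run unattended, try double-strength M17 with 1 to 1.5% glucose, which doubles both buffer and nutrients. That may get you nearer twofold than threefold, so compare plate counts in a small trial first. Either way, harvest and chill as soon as the OD levels off, since viability falls in spent acidic broth. Vortex well before counting to break up chains.

If the trial is close, the surest route is simply three to four times your usual volume. Lactococcus needs no aeration, so the flasks can be filled to about 80%. Spin at 5,000 × g for ten minutes at 4°C, wash once and resuspend in cold sterile milk. Check acidification in milk beforehand, because repeated growth on glucose can allow loss of the lactose and proteinase plasmids.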